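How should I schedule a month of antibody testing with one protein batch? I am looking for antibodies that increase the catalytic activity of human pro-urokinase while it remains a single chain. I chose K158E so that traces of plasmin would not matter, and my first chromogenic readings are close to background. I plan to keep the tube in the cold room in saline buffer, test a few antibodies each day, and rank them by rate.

K158E can still be activated in the cold, apparently by urokinase cutting after residue 158, so your later antibodies could look stimulatory simply because the stock has aged. Put freshly purified protein in 10 mM benzamidine. Just before each session, pass one aliquot through a size exclusion column into inhibitor-free buffer, assay straight away, and discard what remains. Support for this cleavage is limited, and a full month of protection has not been shown, so always include wells without antibody. If their rate rises beyond replicate error, make new protein.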